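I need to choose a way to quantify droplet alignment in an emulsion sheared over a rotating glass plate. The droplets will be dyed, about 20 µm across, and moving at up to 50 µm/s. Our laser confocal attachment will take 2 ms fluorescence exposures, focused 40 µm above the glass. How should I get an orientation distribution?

Motion blur could stretch the droplets, but they travel only 0.1 µm per exposure.

A laser crossing moving glass does remind me that hardware can contribute a directional signal. In small-angle light scattering, fixture streaks can imitate flow-aligned structure, which is why that method calls for blanks at several plate rotations and masks over confirmed artifacts. The confusion requires that scattered laser light be recorded, and its direction read as shape.

My images contain no such pattern. The emission filter rejects the laser wavelength, and I see the outlines of dyed droplets directly, in a plane away from the plate. Ordinary image analysis will do. I'll segment the droplets, fit ellipses, and plot the long-axis angles of the elongated ones relative to flow.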